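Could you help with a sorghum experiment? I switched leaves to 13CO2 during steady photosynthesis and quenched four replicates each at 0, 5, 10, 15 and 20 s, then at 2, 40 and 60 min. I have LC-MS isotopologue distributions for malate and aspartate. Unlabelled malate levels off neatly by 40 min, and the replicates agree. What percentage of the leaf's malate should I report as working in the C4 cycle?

Treat 100 minus that plateau as an upper bound, because even a neat plateau can include slowly labelled, non-photosynthetic malate. Aspartate is nearly all active, so use it as your clock.

Regress percent unlabelled malate (y) on percent unlabelled aspartate (x), with one point per sample from 0–20 s only. Report 100 minus the intercept as the active percentage, with its confidence interval. This assumes both active pools label at similar rates.

The plateau can double the answer, but results across labs are mixed and the gap may be small. Compare both estimates in your sorghum.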